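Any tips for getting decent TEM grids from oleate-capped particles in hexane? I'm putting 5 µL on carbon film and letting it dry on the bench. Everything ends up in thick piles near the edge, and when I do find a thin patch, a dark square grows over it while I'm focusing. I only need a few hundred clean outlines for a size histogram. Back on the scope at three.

The piles suggest too much sample, and the dark square is carbon contamination, most likely from free oleic acid breaking down in the beam. Wash and dilute before three:

1. Precipitate a small aliquot with one to two volumes of ethanol, spin at about 6,000 g for five minutes, and redisperse in hexane. Do this twice, but stop there, because overwashing strips bound oleate and causes clumping.
2. Dilute to the color of weak tea, roughly 0.1 mg/mL, and make a second grid at a fifth of that. Use toluene if you have it, since it dries more slowly and evenly.
3. Hold the grid in self-closing tweezers, carbon side up, add 2 to 3 µL, and let it dry under a dish.
4. Leave the grids under clean vacuum until your session, ideally for an hour or more at 50 to 60 °C. Failing that, warm them gently under a lamp.

If the square still grows, flood a wide area with a spread beam for 10 to 15 minutes to pin the hydrocarbons down. A few seconds of gentle plasma cleaning also helps, but try a spare grid because it thins the film.

Focus on one patch, then shift to a fresh one and capture immediately. Ten or so fields across several grid squares should give you 300 outlines and limit bias from size sorting during drying.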